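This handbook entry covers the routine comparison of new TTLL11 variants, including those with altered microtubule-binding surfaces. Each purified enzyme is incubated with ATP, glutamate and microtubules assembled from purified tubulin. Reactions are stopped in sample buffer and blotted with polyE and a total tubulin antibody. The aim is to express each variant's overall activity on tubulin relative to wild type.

In lysates of TTLL11-transfected HEK293T cells, an unidentified substrate between α- and β-tubulin stays glutamylated by binding mutants and must be excluded. These reactions use purified components, so that cellular substrate should be absent and ordinary measurement of the whole tubulin region is appropriate.

1. Use equal enzyme and tubulin concentrations and the same incubation time, so that differences reflect the variants.
2. Include wild type and a reaction without enzyme, because tubulin may already carry glutamate chains.
3. Choose a load from a wild-type dilution series, since saturated bands hide differences.
4. Draw one box around α and β together in each lane, because modification of either counts towards overall activity.
5. Divide polyE by total tubulin to obtain R, which corrects for loading.
6. Report (R_variant − R_no-enzyme)/(R_wild-type − R_no-enzyme), which removes the starting signal and sets wild type to one.
7. Repeat with independent reactions, so that small differences can be judged against the variation of the assay.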